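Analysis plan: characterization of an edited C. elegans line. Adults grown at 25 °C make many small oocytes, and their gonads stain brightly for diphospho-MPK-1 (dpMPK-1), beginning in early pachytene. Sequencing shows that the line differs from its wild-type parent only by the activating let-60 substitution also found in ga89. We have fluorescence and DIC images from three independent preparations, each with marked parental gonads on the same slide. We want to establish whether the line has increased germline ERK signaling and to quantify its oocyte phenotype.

We will interpret the brighter staining as increased signaling. That reading becomes unsafe when the extra signal is confined to the loop, or when the mutation removes an ERK substrate that might both relay the signal and feed back on it. Loss of rskn-1, for example, brightens the loop yet suppresses activated Ras and enhances weak mpk-1. A mutant like that needs crosses to establish its direction, as does one whose effect is disputed, such as lip-1. Our line's only change is a known activating substitution in Ras itself. Its signal also begins in early pachytene, where precocious activation is linked to small oocytes. A direct comparison with the parent is therefore sufficient.

1. We will code the image files and hide the genotype marker during scoring. Torn gonads and images with saturated pixels will be excluded before decoding, and exclusions will be reported by strain.

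2. We will use nuclear morphology and position to outline early pachytene, midpachytene, the loop and the proximal oocytes, then record the mean intensity of each region minus background.

3. We will divide each value by the parental midpachytene mean from the same slide. This puts the preparations on a common scale without dividing by a region that is nearly dark.

4. We will count oocytes in one gonad arm per animal and measure their cross-sectional areas at matched positions from the spermatheca.

5. We will calculate the difference between line and parent within each preparation, then report the average difference and its confidence interval. Oocytes from one animal will not count as independent replicates.

If the early pachytene increase and the smaller oocytes hold across preparations, we will report increased germline Ras/ERK signaling at 25 °C. No additional crosses are needed for that conclusion.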